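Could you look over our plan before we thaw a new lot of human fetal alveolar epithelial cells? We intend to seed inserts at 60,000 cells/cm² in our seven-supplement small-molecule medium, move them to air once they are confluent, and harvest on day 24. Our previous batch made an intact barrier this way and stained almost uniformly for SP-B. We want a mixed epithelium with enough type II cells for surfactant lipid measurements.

Move the airlift from confluence to about day 14. These cells first lay down a type I-like sheet and only afterward accumulate type II cells, a process that goes better submerged. Your current schedule can give a good barrier while leaving that population small. Uniform SP-B would hide the shortfall, since nearly all the immature cells express it.

1. Feed both chambers every two to three days for two weeks, keeping your present medium.
2. Reserve submerged inserts for HTII-280 staining on days 3, 7, 14, and 21. Divide positive cells by total nuclei and multiply by 100, noting cells per area as well.
3. Withdraw the apical medium when the percentage plateaus, probably near 10%. The timing is not well established across lots, so let your counts decide.
4. Harvest on day 24, which allows about ten days of maturation in air. Include early-lifted and never-lifted inserts of the same age.
5. Image junctions and measure phosphatidylcholine. Homogenates show lipid content, so collect apical washes if you want to demonstrate secretion.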